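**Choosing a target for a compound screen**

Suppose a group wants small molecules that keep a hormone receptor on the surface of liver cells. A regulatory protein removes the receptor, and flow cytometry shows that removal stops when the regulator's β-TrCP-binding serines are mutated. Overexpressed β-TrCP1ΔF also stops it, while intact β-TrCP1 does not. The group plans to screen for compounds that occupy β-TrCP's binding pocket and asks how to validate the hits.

Validate the target first. Both existing interventions obstruct the regulator's motif, whatever normally binds it, and intact β-TrCP1 may simply obstruct it less. A compound bound to β-TrCP would leave that motif free. If another partner removes the hormone receptor, even potent hits will fail.

Generate cells lacking both β-TrCP paralogs, plus a derivative with β-TrCP restored. In these and the parent line, express vector, regulator or mutant. Compute fractional removal as 1 − (surface signal with regulator / surface signal with vector), always within one line. Follow total receptor and hormone response separately.

Proceed if the regulator falls to the mutant's level in the knockout and recovers on restoration. Hits should then mimic the knockout and have no further effect on removal in it. If the regulator retains an advantage, pocket blockers are unlikely to eliminate that portion.

Do not abandon the target merely because removal survives siRNA, which leaves some ligase behind. Experience is limited to one viral protein and is inconsistent across laboratories, so make this decision in the liver cells themselves.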